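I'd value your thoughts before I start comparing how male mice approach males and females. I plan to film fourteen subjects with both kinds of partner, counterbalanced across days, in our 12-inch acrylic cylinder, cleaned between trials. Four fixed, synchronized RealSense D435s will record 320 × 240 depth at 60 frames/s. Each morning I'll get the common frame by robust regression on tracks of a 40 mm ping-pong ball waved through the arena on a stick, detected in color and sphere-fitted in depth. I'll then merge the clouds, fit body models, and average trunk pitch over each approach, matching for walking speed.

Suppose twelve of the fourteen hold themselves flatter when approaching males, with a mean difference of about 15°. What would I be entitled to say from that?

Your pitch estimate responds to the relative heights of the front and rear of the fitted body surface. Over a trunk of roughly 5 cm, 15° means about 13 mm of height difference. Camera misregistration could smear that surface, but daily robust fitting to a ball moved through the arena should leave errors of roughly a few millimeters. Those errors would also have to track partner sex despite counterbalancing. If posture were really the same, you would expect small differences in both directions, rather than twelve of fourteen agreeing with so large a mean.

The other thing that could give this signal is the partner's body, since a larger male might hide more of the subject or contribute points to its fit. With four views, that should mainly affect the last frames before contact, and those would need enormous errors to shift a whole approach by 15°. You can confirm this in frames where the animals are still apart.

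You would be entitled to say that, in this arena, males approach males with a trunk about 15° flatter on average than when approaching females at comparable speed, and that most individuals do so (two-sided sign test, p ≈ 0.013). Whether this reflects caution, threat or raised posture toward females remains open, as does which partner cue elicits it.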